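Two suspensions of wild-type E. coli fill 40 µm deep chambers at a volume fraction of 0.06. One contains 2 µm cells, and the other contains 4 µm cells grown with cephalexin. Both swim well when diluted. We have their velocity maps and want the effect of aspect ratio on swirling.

Velocity maps register shared motion, whether cells are swept together or stuck together. Cephalexin adds length but can also strongly increase Antigen 43 clumping. Sticking needs collisions, so dilution hides it. It follows that the difference between maps isolates shape only when cells stay separate.

Inspect both suspensions at 0.06 after the full recording time. If Antigen 43 causes clumps, repeat both lengths in Δflu, which lacks it. Confirm that untreated mutants swirl and chemotax like the parent, and that elongated mutants swim normally and remain dispersed. Limited evidence suggests longer cells then swirl equally or less.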